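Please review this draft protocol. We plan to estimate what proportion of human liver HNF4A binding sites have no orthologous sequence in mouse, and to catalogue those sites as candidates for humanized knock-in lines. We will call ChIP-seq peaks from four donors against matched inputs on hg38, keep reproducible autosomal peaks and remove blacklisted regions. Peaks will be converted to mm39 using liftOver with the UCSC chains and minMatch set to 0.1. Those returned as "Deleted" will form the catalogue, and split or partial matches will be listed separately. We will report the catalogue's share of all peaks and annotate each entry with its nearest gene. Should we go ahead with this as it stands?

I start with whether the human peaks are trustworthy. Four donors, matched inputs, reproducibility filtering and blacklist removal deal with the usual artefacts. Short reads will miss some sites in young repeats, so my denominator is detectable autosomal sites, which is a reasonable scope. A minMatch of 0.1 is permissive, and listing split and partial matches separately keeps those ambiguous cases out of the catalogue.

Then I ask what separates a lifted peak from a "Deleted" one. The label means that the chains provide no alignment for that interval. That can happen because the sequence was inserted in the human lineage or lost in the mouse lineage, both of which I want. It can also happen because orthologous sequence is present but has diverged beyond the aligner's sensitivity, or was missed around repeats and rearrangements. Lowering minMatch cannot recover an alignment that the chains never contained.

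Could that second group be negligible? Mouse assembly gaps should contribute little in mm39, but divergence is harder to dismiss. Neutral human and mouse sequence differs by roughly half a substitution per site, with many small indels, and liver enhancers turn over rapidly. Many unaligned peaks will be truly absent, but I cannot get that fraction from the label. The error would inflate my estimate, and it could lead me to insert a human element beside an unrecognized mouse counterpart that still binds HNF4A.

I would not go ahead as it stands, because there is a substantial risk of counting failed alignment as missing sequence. I would treat "Deleted" peaks as a shortlist, map their flanks to mouse and examine the intervening sequence using a multispecies alignment with outgroups. Only sites with positive evidence of insertion or loss, such as a primate-specific transposon or closely adjoining mouse flanks, would enter the knock-in catalogue. I would report their share as the supported estimate, with the unresolved sites shown separately.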